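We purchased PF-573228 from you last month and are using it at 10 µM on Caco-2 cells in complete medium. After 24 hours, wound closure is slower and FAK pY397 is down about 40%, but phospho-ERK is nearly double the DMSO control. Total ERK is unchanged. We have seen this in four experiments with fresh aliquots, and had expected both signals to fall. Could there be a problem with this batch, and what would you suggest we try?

A faulty batch is unlikely, as lower pY397 and slower closure both suggest active compound. In Caco-2 cells in serum, 10 µM PF-573228 can raise phospho-ERK within an hour and leave it high at 24 hours, so judge inhibition by pY397. In other lines, phospho-ERK can fall or stay unchanged under FAK inhibition.

The cause of the rise is uncertain. FAK inhibition may relieve negative feedback on ERK or increase signaling through receptors such as EGFR, and serum can sustain ERK independently of FAK. Off-target effects are also plausible at 10 µM. Finally, if you lyse wounded cultures, controls may have closed and quieted down while treated wells still have active edges.

The quickest check in your cells is a time course at 1, 6 and 24 hours with 1, 3 and 10 µM, each with matched DMSO, blotting for phosphorylated and total FAK and ERK. A late rise suggests compensation, but expect that ERK may already be up at one hour. A rise only at 10 µM, without further FAK inhibition, suggests an off-target effect, so lower the dose. Include unwounded monolayers, and if the rise disappears there, harvest future scratches while all gaps remain open.

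Try 0.5 to 1% serum too, which lowers background ERK activity and may improve the modest FAK inhibition. Adding 1 µM erlotinib would test EGFR involvement, while 100 nM trametinib would show whether ERK supports the remaining migration.

Before attributing the rise to feedback, compare with 1 µM defactinib or FAK siRNA. The same ERK rise would support an on-target response. If pY397 barely falls at one hour while defactinib works, send us the lot number and blots.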